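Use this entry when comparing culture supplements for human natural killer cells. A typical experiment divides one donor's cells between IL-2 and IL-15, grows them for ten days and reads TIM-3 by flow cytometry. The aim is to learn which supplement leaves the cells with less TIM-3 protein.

1. Prepare paired aliquots from each culture, because surface staining alone misses internal protein and could rank the supplements backwards.
2. Label both with anti-TIM-3, then fix and permeabilize them, so that handling matches.
3. Apply the same conjugate again to just one. It now reports total TIM-3, while its partner reports surface TIM-3.
4. Subtract matched backgrounds and calculate separate IL-15/IL-2 ratios, since the two signals can move oppositely. Rank the supplements by total.
5. Check the ranking by immunoblot, because this precaution rests on limited evidence from CD8+ T cells and may not carry over.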